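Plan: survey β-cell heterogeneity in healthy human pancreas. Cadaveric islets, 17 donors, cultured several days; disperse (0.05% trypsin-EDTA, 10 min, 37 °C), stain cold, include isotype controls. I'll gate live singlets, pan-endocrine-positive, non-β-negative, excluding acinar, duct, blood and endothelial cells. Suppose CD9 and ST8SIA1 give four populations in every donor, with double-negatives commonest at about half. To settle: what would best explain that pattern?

Your gates remove the most obvious sources of a mixed population, namely dead cells, doublets and other pancreatic cell types. What remains to consider is whether handling could create the differences among the β cells themselves.

Isolation and several days of culture can change β-cell gene expression, so partial de-differentiation could shift CD9 or ST8SIA1. To explain the whole pattern, though, it would have to generate the same four populations from uniform cells in all 17 preparations, despite differences in donor history, isolation and culture time. A shared culture response isn't excluded by reproducibility alone, but I'd expect it to give graded shifts that track handling. Altered proportions are much more plausible than the creation of every subset.

Trypsin could also clip surface epitopes and enlarge the double-negative group. However, your digestion is mild, and those cells still stain for the pan-endocrine marker while others in the same tube retain both antigens. Epitopes differ in sensitivity, so some dimming is possible, but selectively stripping half the cells is unlikely. Finally, because you identify β cells by exclusion, a few δ or other endocrine cells could leak through. That could matter for the smallest population, but contamination would have to be massive to account for the half of your gate that carries a marker.

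The best explanation is real heterogeneity among human β cells, with CD9 and ST8SIA1 each expressed on an overlapping subset and cells lacking both being the commonest type. I'd confirm insulin or C-peptide in each sorted fraction, and co-stain pancreas sections for insulin and both markers to establish their presence and proportions in intact tissue. The pattern supports four surface phenotypes, while whether they are stable subtypes or interconverting states, and whether they function differently, are separate questions.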